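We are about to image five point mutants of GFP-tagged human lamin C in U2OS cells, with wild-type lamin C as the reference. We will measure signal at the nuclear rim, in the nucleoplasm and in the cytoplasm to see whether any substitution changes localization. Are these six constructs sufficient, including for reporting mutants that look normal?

Yes, they are. Lamins that end in a CaaX farnesylation motif deserve a second set with the motif disabled, since it hides much of one fly lamin mutant's localization defect in human cells. Lamin C has no such motif, so there is nothing to disable and one background is enough.

Transfect the six constructs in parallel, image them with identical settings, and compare all three compartments among cells of similar brightness. Go ahead as planned, and report any mutant that matches wild type as having no detected localization effect.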